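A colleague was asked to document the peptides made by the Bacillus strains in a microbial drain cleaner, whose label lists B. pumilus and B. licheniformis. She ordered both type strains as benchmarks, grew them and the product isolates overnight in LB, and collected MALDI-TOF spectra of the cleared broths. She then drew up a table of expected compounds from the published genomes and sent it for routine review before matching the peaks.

A peptide spectrum arises from what one strain made under particular conditions and what ended up in the fraction spotted. A genome table therefore overpredicts. These two type strains can lack pumilacidin and lichenysin despite carrying the clusters, which makes them unsafe positive controls. Cleared broth also misses most pumilacidin, even from a producer. The work should be repeated as follows.

1. Most importantly, add a confirmed producer of each lipopeptide and process it with the isolates. Treat every table entry as a candidate until it is measured in that exact strain.

2. Use LB, tryptic soy and a glucose–glutamate production medium, harvesting from about 8 to 72 hours. Include tryptic soy agar at about 12–30 hours for lichenicidin.

3. Extract the cell surfaces in 50% acetonitrile with 0.1% trifluoroacetic acid. Keep supernatants as separate samples.

4. Spot with cyano-hydroxycinnamic acid and record at least m/z 800–3500 in positive reflector mode.

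5. Search surface extracts for the pumilacidin ladder, spaced by 14 Da around 1050–1150, and compare lichenysin candidates with the producer's peaks. Look there too for plantazolicin near 1336.5 and lichenicidins near 3021 and 3250. These ribosomal peptides can be present when the lipopeptides are missing.

6. Search supernatants for bacillibactin at 883.4, with adducts at 905.4 and 921.4. It is too widespread to support a species name. Any fengycins, around 1450–1550, are often stronger here.

7. Test assignments against medium blanks, adducts 22 and 38 Da above the protonated ion, and fragmentation. Leave unmatched peaks unnamed.

8. If a signature compound is missing, inspect the producer control and verify identity by protein fingerprinting. When both pass and all media, times and fractions are negative, report it as not detected under those conditions.

Such a result alone implies neither poor extraction nor a mislabelled cleaner, and it cannot exclude traces. Evidence on how often reference strains lack these products is thin, and some are good producers, so she should check each one.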